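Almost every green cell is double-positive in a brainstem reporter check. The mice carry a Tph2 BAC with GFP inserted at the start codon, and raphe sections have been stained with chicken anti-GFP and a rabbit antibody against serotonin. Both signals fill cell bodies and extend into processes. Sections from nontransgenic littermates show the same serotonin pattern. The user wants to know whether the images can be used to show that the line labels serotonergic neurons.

This is the expected appearance of a working line. Near-total overlap is misleading when a reporter retains an in-frame piece of the native protein and the validating antibody recognizes that piece. Here the antibody detects serotonin, a small molecule, so leftover TPH2 residues would not supply its target. Serotonin also normally occupies cell bodies and processes, as the littermates confirm. Proceed with routine scoring.

1. Sample matched raphe levels in each animal, collecting channels sequentially in single confocal planes.

2. Set thresholds from the usual background controls, and include weakly stained cell bodies.

3. Score each channel separately before identifying cells positive in both.

4. Divide the double-positive count by all GFP-positive cells to find the share of labeled cells that contain serotonin.

5. Divide it by all serotonin-positive cells to find how much of the population the line reaches.

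Report both values for each animal, along with the age and nuclei examined. This conclusion does not require junction sequencing or a fusion expression test.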